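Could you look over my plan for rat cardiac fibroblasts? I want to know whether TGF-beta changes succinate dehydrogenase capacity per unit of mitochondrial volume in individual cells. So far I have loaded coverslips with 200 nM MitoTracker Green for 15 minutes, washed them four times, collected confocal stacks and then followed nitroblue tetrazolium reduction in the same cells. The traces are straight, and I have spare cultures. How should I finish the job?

Change the label before collecting more data. That MitoTracker Green loading can depress maximal succinate dehydrogenase activity despite washing and an artificial electron carrier, so your straight traces are probably underestimates. No general correction exists. Assay unstained spare cultures from both treatments to find native capacity and the bias.

For paired measurements, proceed as follows.

1. Give both groups matrix-targeted GFP, such as CellLight Mitochondria-GFP, for 24 hours at 37 °C.
2. Collect 0.5 µm slices, deconvolve and threshold them, and divide mitochondrial volume by cell volume.
3. Run your reaction with saturating succinate, reading optical density (OD) outside the nucleus at 570 nm every 15 seconds.
4. Subtract the succinate-free slope from the linear slope in OD/min. Divide by 26,478 M⁻¹ cm⁻¹, by your verified path length in cm, and by volume density.

GFP appears to spare the enzyme, but the evidence is narrow and comes from airway muscle, so compare 20–30 labelled, imaged fibroblasts with as many unlabelled ones. Keep your old volumes separate, because GFP gives higher densities than MitoTracker.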